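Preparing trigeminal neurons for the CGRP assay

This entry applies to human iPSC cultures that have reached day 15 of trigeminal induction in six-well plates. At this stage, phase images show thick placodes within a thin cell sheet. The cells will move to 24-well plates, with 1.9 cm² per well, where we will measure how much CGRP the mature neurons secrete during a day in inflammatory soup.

Placodes are commonly picked for purity, but this discards the flat cells that apparently keep neurons producing CGRP.

1. Dissociate the entire sheet, placodes included, with Accutase to retain that support.
2. Suspend in maturation medium with 2 µM forskolin and use Matrigel-coated wells, because the combination limits apoptosis.
3. Dispense 380,000 total cells per well to reach 200,000/cm².
4. Culture until at least day 55, omitting antimitotics because they could deplete the supporting cells.
5. Verify soup-evoked release against forskolin-matched vehicle for each new line, since the evidence is still thin.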